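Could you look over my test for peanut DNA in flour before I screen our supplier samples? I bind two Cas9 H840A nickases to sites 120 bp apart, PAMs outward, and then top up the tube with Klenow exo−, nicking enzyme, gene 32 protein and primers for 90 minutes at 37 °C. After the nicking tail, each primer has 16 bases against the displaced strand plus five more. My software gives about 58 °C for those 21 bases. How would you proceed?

Screening now could report contaminated flour as peanut-free, because these primers may start copying without ever amplifying exponentially. Your 58 °C assumes that all 21 bases pair. Klenow seems unable to evict the Cas9 at the far end, so its product finishes before the other primer's flap site. That leaves five usable bases, with gene 32 protein making their grip weaker still.

I would redesign first. Keep your tails and 16-base flap segments, whose melting temperatures matter little. Continue each 3′ end along the same template strand into the region between the guides. Paste only the bases beyond the protospacer into your nearest-neighbor calculator, and keep adding until the result tops 50 °C. Expect to need 15–25, with AT-rich sequence at the longer end.

Next, run flour extract spiked with peanut DNA, an unspiked extract and a spiked tube without Cas9. Read them with a probe for the center of the product. Only the first should be positive.

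The stalling explanation is an inference and 50 °C is a working rule, so compare a few extension lengths if your conditions change.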